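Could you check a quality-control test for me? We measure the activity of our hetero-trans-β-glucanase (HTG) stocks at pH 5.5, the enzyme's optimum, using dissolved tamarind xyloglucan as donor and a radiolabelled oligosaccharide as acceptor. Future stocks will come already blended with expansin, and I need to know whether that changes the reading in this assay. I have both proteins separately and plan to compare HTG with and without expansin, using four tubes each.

Match the two sets of tubes in everything except expansin. Use one HTG dilution throughout, add expansin at the level the blends will contribute, and give the controls the same volume of its storage buffer.

Working only at the optimum causes trouble when you are asking whether expansin helps an enzyme reach insoluble cellulose. That benefit can be hidden at the optimum and appear on either side, so it needs a pH series. Your donor is dissolved xyloglucan, which leaves no cellulose for expansin to open up, and your question concerns this one assay. Your plan at pH 5.5 is sound.

Run the four tubes per group within the linear period, alongside inactivated-enzyme blanks and an expansin-only control to catch contaminating activity. Subtract the blanks and calculate the ratio of mean rates with its confidence interval. If the interval lies inside your usual assay tolerance, measure the blends as you do now. If there is a shift, look first for impurities or a buffer mismatch.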